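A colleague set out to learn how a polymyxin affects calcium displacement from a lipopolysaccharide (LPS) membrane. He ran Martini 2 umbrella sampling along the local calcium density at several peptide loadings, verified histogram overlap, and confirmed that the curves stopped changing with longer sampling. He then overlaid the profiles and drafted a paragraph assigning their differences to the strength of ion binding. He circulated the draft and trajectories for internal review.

Two Martini 2 LPS patches with the same calcium density can be in different physical states. Depletion can freeze the headgroup region and its water even without peptide, and added polymyxin moves that change closer to the resting density. Because a frozen window hardly evolves, it can pass both checks in the draft while distorting, or even reversing, the apparent peptide effect. The binding interpretation should therefore wait for the following work.

1. State the coordinate as ξ = N/(πr²), with N a smoothly switched calcium count in a cylinder spanning the membrane. A radius near 1.2 nm accommodates a small aggregate. Record phosphate counts too, as phosphates tend to accompany departing ions.

2. Most importantly, show time-averaged lateral densities for every window, with calcium, LPS core and headgroup water in separate panels. Average over identical durations, for example the closing microsecond. Motion produces a haze, while freezing produces sharp points. The water panel is the most informative, since LPS always moves slowly.

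3. From matching frames, obtain the root mean square fluctuation of each lipid A phosphate, √⟨|x − ⟨x⟩|²⟩, and graph its average against ξ by loading.

4. Identify where each loading loses mobility and gains sharp points relative to the unbiased membrane without peptide. Contrast early and late blocks to date the change.

5. Redraw the profiles with frozen intervals marked. Fit F = k(ξ − ξ₀)² + c around the preferred density ξ₀, where lower k indicates easier displacement.

6. Confine conclusions to densities at which no loading is frozen. Should none remain, or should stiffening coincide with freezing, state that the data cannot distinguish the two.

7. Repeat the diagnostics on atomistic systems with and without peptide, and see whether the effect points the same way.

The revision should be modest in its claims. Support for this concern comes from one membrane composition and may not extend to Martini 3. Dropping frozen windows is an unvalidated precaution, and the freezing is not a proven artifact, because polymyxins order LPS in experiments too.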